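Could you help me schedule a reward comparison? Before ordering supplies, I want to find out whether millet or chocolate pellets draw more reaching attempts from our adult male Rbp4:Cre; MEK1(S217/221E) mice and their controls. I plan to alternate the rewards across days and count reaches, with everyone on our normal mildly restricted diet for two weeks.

Rbp4:Cre recombines in liver too, and your mutants have enlarged livers. Experience, so far just anecdotal, is that they can sicken and die on mild restriction, for unknown reasons.

Skip the two-week diet. Confirm that they are healthy while freely fed, and set humane endpoints. Then fast both genotypes for only 2-4 hours before one daily 5-minute session. This supports learning, but comes with no assurance of better survival, so check weight and condition daily. Start at 2 hours, and stop fasting the mutants if they become unwell.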